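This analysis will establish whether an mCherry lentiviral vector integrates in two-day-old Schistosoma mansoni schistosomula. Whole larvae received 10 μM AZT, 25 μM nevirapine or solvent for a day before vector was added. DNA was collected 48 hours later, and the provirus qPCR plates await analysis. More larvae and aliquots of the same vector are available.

A verdict of "no integration" based on similar values across these arms would be unjustified. Similar values are expected, since antiretrovirals can leave the signal undiminished in whole schistosomula, whether or not they require activation. That expectation rests on sparse evidence and allows for modest inhibition.

Our decision will rest on two other findings. First, DNase-treated vector must give a clear signal while an equal dose held at 65°C for two hours stays near background. Second, sequenced junctions must show the vector's terminal CA directly meeting at least 30 uniquely mapped worm bases. If either fails, we will suspect leftover plasmid or unintegrated DNA.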